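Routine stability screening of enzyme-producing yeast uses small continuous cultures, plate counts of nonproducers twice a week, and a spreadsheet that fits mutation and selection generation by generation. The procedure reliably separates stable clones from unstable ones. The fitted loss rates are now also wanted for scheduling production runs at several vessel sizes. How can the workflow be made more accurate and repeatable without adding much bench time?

Keep the assay and move the fit into a fixed script that uses raw colony counts, binomial errors and confidence intervals. For chemostats, model nutrient-limited growth, washout and start-up explicitly. With selection near 10% per generation, a generation-by-generation model can fit well yet overestimate the mutation rate severalfold. Check yours on simulated chemostat data with known rates. Then make a few small additions:

- Weigh the effluent to calculate generations from actual flow.
- Run three independent cultures per candidate, scoring about 300 colonies per sample, with a reference clone in each batch.
- Compete a nonproducer against its parent once under production conditions, because loss curves alone separate mutation from selection poorly.
- Simulate mutation and drift randomly at each vessel's population size, including the seed train. A deterministic fit misleads when fewer than a few mutants establish per generation.

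Schedule harvests before the upper prediction limit reaches your tolerable nonproducer fraction, counting generations from the cell bank, and check against one run at each scale.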